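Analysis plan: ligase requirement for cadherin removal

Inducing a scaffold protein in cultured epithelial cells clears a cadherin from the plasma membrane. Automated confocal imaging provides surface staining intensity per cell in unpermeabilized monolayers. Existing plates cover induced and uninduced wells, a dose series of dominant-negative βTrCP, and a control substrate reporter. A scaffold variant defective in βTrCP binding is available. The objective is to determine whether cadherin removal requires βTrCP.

The endpoint will be R, the uninduced surface intensity divided by the induced intensity, calculated within each treatment and line. An R of one means no removal.

The dominant-negative plates will not be used to exclude βTrCP. Such constructs can rescue a control yet miss a dependent target at every dose, although evidence on how often is sparse.

The primary analysis will compare parental cells, a βTrCP1/βTrCP2 double knockout with every allele sequenced, and separate stable add-backs of each paralog. Both genes must go because they overlap, and each must return alone because the scaffold may favor one. We will conclude dependence if R falls toward one in the knockout and recovers with either add-back.

Wild-type and variant scaffolds will be compared in all four lines. Their difference should disappear in the knockout and return on restoration. A remaining difference will prompt tests for other binding partners lost by the variant.

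Supporting analyses will cover dependent and insensitive controls, several cadherin expression levels, and total protein. We will exclude βTrCP only if removal persists in the knockout while the dependent control is rescued.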